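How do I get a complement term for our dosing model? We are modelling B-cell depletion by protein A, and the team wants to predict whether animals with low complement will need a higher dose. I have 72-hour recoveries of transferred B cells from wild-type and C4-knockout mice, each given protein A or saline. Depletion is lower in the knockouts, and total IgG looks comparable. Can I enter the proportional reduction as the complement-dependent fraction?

Counts like yours arise after protein A forms complexes with each mouse's own IgG. They therefore reflect both C4 status and the antibodies that the strain has developed. Comparable totals do not separate these, because subclasses differ greatly in supporting depletion. Your fraction could be large when its true value is near zero.

Before fitting it, repeat the four groups with 1 mg of polyclonal human IgG from one batch, given intraperitoneally 24 hours before cell transfer. Avoid monoclonals, which can make challenge fatal. Pre-bleed for subclasses, and run unsupplemented groups alongside if possible. Challenge four hours after transfer and harvest at 72 hours.

For each supplemented genotype, compute D = 1 − (treated recovery / mean saline recovery). Your candidate fraction is 1 − (knockout D / wild-type D). Carry its confidence interval into the dose predictions.

If the gap closes, these data justify no complement-based dose increase. If it persists, check it by acutely depleting complement in wild-types. Evidence for this approach is limited, and added IgG may conceal a partial contribution, so test a submaximal dose before dropping the term.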